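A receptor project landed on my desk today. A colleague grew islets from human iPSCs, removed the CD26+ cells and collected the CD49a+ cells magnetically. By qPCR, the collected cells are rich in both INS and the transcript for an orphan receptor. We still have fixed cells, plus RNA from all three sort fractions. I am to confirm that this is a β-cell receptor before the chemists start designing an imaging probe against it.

High INS tells me that β cells are in the tube, but the receptor could belong to their companions. δ cells can be retained in this sort, and a minority of around one in six could easily supply the whole signal. Staining for insulin and NKX6.1 would never identify them.

I will plate the cells sparsely, so that neighbors do not look double-positive, and stain for C-peptide and somatostatin with DAPI. I will classify about 500 as C-peptide-only, somatostatin-only, both or neither. The first two counts, each divided by all nuclei, estimate β purity and δ carryover.

Reports of this carryover are mixed, so I should also see where our own δ cells went. I will run INS, GCG and SST on the CD26+, CD49a+ and flow-through RNA. An SST peak in the CD49a+ fraction would support co-purification.

The deciding step is to co-stain the receptor once with insulin and once with somatostatin. Clear signal in β cells with negligible signal in δ cells would let me give the chemists their answer.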